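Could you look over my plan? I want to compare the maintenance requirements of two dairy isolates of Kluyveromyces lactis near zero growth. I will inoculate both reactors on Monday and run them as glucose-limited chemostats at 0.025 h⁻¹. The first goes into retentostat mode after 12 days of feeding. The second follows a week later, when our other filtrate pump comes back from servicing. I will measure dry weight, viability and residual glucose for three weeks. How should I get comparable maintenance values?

Your second isolate would spend 19 days in the chemostat against 12 for the first, so you could not separate strain from history. Extra time at slow growth can change adaptation to scarcer glucose, even after steady state. In recombinant Komagataella phaffii, about a week more can nearly double maintenance and lower viability. That evidence is narrow, so for your yeast, match durations as a precaution without assuming the same effect.

1. Inoculate the second reactor a week later.
2. Give both the same minimum and maximum duration. Seven volume changes, or 280 hours, is a reasonable starting target. Confirm steady state before switching.
3. Fit each run's biomass accumulation with qS = μ/YXS + mS, assuming negligible product. Here qS is glucose uptake per viable biomass, μ is growth rate, YXS is maximum biomass yield and mS is maintenance. Account for death, since the filter retains dead cells.
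4. Check each fit against predictions from that isolate's slow chemostats.

If a switch slips, analyze that run separately. Replicated runs at two durations would show how much delay you can tolerate.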